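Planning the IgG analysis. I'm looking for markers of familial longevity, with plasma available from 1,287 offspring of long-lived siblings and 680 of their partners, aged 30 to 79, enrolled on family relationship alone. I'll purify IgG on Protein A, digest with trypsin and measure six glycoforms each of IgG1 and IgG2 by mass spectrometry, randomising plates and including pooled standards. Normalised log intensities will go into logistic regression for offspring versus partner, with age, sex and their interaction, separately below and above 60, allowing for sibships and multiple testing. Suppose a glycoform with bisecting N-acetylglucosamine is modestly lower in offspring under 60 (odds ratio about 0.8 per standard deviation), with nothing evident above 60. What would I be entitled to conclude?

Let's first put a size on the result. An odds ratio of 0.8 per standard deviation corresponds to a group difference of roughly 0.2 standard deviations, so the distributions overlap heavily. Our sample can reasonably detect that, and partners make useful controls because they share much of the offspring's adult environment.

We might worry that inflammation and disease alter IgG glycans, and that we have included unwell people. Could a few sick partners produce the signal? If illness shifted this glycoform by a full standard deviation, we would need an excess of roughly 20 percentage points of affected partners to explain it all. That is unlikely below 60. We also enrolled on family relationship alone, so we applied no health filter that differed between groups. If offspring have less chronic disease or inflammation, that may be part of the very familial advantage we want to mark. Excluding unwell people could remove real signal. Adjusting for health or C-reactive protein would help us explore the mechanism, but the marker does not depend on surviving that adjustment.

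Next, we should be careful with the age split. A significant result below 60 and a non-significant one above it do not establish that the effects differ. For that we need a glycoform-by-age interaction test, which our age-by-sex term does not provide. The older group's confidence interval may well include 0.8.

Provided the result survives the planned sibship and multiple-testing corrections, we can conclude that a lower level of this bisected glycoform is modestly associated with membership of a long-lived family among people under 60, allowing for age and sex. It is a legitimate candidate marker of familial longevity at the group level, with no association demonstrated above 60. We have not shown that it causes longevity or predicts an individual's lifespan.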